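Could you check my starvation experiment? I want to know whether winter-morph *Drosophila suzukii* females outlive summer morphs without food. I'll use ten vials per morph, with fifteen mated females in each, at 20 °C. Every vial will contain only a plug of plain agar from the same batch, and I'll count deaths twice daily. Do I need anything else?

Your design is fine. Agar complicates matters when it serves as the blank in a bait-choice test, because hungry females visit it and stay on it much more than they do water. You are measuring survival, and the agar simply supplies the same moisture to both morphs, so no preference is being judged against it.

Match the flies for age, randomize vial positions, and keep the plugs from drying. Compare survival between morphs while accounting for flies sharing a vial. Go ahead with agar alone.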